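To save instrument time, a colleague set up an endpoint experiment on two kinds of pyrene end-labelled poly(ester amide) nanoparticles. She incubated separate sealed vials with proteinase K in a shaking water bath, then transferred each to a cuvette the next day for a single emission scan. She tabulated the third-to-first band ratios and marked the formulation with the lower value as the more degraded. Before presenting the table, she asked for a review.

Most people would start as she did, assuming that pyrene released into water gives a lower ratio and that one late reading measures progress. Both assumptions fail here, in separate vials just as in a continuously monitored cuvette. Intact particles already give a water-like value near 0.61, and breakdown raises it to about 0.67–0.69. Reversing her ranking would not rescue it, because the ratio can peak and then relax to around 0.65. An intermediate value could be early or late.

She can keep the vials, but needs a series of times:

1. Prepare purified, poly(vinyl alcohol)-stabilized particles at about 6.5 µg/mL in water, and measure each intact formulation.
2. Use 339 nm excitation, a fine 350–450 nm scan, and bandwidths of 2.5 nm for excitation and 5 nm for emission. Locate the maxima and compute R = I(387 nm)/I(376 nm).
3. Treat a portion with 2 mM NaOH for 24 hours at 37 °C to establish direction and range. This matters because the behaviour is documented for only a few similar polymers.
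4. Incubate replicate vials at 37 °C with and without 167 µg/mL proteinase K. Verify that enzyme and base cause no instant jump.
5. Read vials every few minutes early on, then at regular intervals until R stabilizes. Keep the cuvette at 37 °C, since late values depend on protocol and cooled samples may not show the same decline.
6. Subtract the intact value. A gain of roughly 0.03–0.08 confined to enzyme vials supports degradation. Three replicate standard deviations is a plausible but untested cutoff.
7. Order the formulations by how soon they peak, without assigning percentages or treating the downturn as repair.
8. Check the falling light-scattering count rate at unchanged detector settings, disregarding noisy late sizes, and verify cleavage by mass spectrometry. Substantial scattering remains at the peak, so she should not label it completion.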